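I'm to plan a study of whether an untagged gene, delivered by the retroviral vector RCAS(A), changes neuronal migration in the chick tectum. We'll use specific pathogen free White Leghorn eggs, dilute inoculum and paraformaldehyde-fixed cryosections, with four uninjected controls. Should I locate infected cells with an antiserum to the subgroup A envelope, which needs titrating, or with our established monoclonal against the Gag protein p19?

Either way, I'm relying on a stock chosen for one virtue to be blank in another respect. Long-kept stocks retain genes that nobody selected them for, and what those genes do gets blamed on the experiment. I remember that E. coli K-12 looks ideal for attaching foreign sugars to proteins because it lacks its own O-antigen, yet the remaining genes of that pathway can spoil the yield.

My eggs are certified free of pathogens, which says nothing about inherited proviruses. Those can make p19. I'd be mixing normal neurons into my infected group, diluting any migration defect and perhaps missing it.

This endogenous Gag is common, and forms little columns just like the clones I want. It also varies within a flock, so four clean controls would tell me little about the fifth egg.

I'll take the envelope antiserum, since the inherited loci are subgroup E. I'll start at 1:5000 overnight at 4°C and titrate on infected and uninjected tissue. A secondary-only slide matters, because anti-chicken IgY may bind the embryo's own antibodies. Uninjected Gag-positive sections should be envelope-negative. If the serum fails that test, I'll use a subgroup-specific gp85 in situ probe.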